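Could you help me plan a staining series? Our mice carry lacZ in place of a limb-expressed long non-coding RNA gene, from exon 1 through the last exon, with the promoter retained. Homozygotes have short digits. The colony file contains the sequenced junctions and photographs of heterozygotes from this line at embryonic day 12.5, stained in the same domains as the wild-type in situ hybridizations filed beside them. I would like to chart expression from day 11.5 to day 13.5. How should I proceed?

A hasty verdict would reject this line because the replacement starts in exon 1, and you would spend months rebuilding a reporter that works.

That concern applies when such an allele has never been compared with the endogenous RNA, or matches a design known to fail. At Hotair, a near-complete replacement gives the knockout phenotype without reporting expression, whereas one starting in exon 2 reports faithfully. The direct evidence of failure is limited to that locus, and exon 1 replacements often work well. Your heterozygotes already stain where the wild-type RNA is found, so your allele is validated and you can proceed as usual.

1. Genotype your breeders against the junctions on file, then set up timed matings between heterozygous males and wild-type females.

2. Begin at day 12.5 with about five heterozygotes and their wild-type littermates. Keep the yolk sacs for genotyping. Your own line at this age serves as the proven positive control.

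3. Fix the embryos briefly, wash them, and stain them in X-gal for up to 24 hours. Check that the pattern matches your photographs, using the wild types to judge background.

4. Collect days 11.5 and 13.5, and include a day 12.5 heterozygote in each staining batch. Section older embryos if you need to see deep tissue, because the stain penetrates less well as they grow.

5. Score each domain at each age, allowing for no specific staining as an outcome. Build the chart from heterozygotes, since the altered digits of homozygotes could distort the pattern.

6. Confirm any surprising gain or loss of a domain by in situ hybridization on wild types of the same stage.

You can read the resulting series as the gene's expression pattern, bearing in mind that the enzyme can linger after transcription stops. No second allele is needed.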